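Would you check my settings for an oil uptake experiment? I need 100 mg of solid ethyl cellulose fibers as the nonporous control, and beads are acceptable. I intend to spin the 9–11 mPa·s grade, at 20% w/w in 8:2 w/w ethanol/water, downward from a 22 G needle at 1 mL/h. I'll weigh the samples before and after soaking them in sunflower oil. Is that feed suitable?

Uptake readings come from oil held between fibers, on their surfaces and in any accessible pores. Your control has to leave out the pores, and feeding this solution slowly gives the solid fibers that do so.

A low feed becomes a handicap when someone needs many grams or porous material. In that case it pays to continue past the unsteady jet at 10–30 mL/h and test 150 mL/h downward, where short runs are stable and over a hundred times as productive. For you, the resulting pores would defeat the purpose of the sample. You can also tolerate the beads that come with slow spinning, and 100 mg is a small order.

Place the collector 20 cm below the needle and apply 15 kV in a fume hood at about 25 °C and 40% humidity. You'll be feeding a little under 0.2 g of polymer per hour, so allow an hour or so to cover collection losses. Dry the mat, weigh it and check its structure by microscope before soaking it. Go ahead at 1 mL/h.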